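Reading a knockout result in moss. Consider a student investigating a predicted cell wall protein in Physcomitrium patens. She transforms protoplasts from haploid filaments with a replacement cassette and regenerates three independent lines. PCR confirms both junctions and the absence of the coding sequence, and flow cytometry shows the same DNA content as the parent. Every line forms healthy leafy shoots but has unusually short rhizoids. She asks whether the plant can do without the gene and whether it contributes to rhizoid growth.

Independent knockouts are persuasive because an unrelated accident is unlikely to recur in each one. That reasoning can fail in a heterozygous diploid, where editing or selection for survival may repeatedly make a long chromosome segment homozygous. Such lines must be compared across the genome with their parent and with control edits.

The student's moss, however, is haploid. With one set of chromosomes, it cannot lose heterozygosity, and the conventional interpretation stands. The gene is dispensable for vegetative growth under her conditions, and its removal is the likely cause of the short rhizoids.

She finishes the work in the customary way. She grows the parent and knockouts together on the same medium, measures rhizoids at the same age, and reports each line separately. She then restores the gene and checks that rhizoid length recovers. Suppressors and chromosome gains are still possible, so a line that differs from the others or resists rescue deserves investigation. Her conclusion applies to the stages she has grown, and any role in spore production would need its own test.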